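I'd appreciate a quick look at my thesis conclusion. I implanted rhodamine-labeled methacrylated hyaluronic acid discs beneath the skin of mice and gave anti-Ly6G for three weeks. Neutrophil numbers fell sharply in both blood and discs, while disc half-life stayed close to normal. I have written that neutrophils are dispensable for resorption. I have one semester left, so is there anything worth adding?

Add a loss-of-function test and a recovery experiment, and change "dispensable" to "of unresolved importance" meanwhile. Even sharply reduced neutrophil numbers may generate enough oxidant to resorb your discs. Track discs in gp91phox-deficient mice against controls of matching sex and background. Also implant irradiated mice given stem cells, harvesting discs during the stable phase and as resorption starts. If losing the oxidative burst halts resorption, and returning neutrophils coincide with its onset, your data support a key role for functional neutrophils. Both manipulations affect other cells, so leave room for macrophages.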